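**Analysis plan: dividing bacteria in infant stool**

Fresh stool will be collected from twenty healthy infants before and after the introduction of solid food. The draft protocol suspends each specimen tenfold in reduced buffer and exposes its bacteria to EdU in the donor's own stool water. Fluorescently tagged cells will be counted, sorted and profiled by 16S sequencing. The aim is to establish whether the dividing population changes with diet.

Supplement the stool water with reduced, hemin-containing BHI broth, and set the proportion in a pilot before processing study specimens. Diluted supernatant from mouse feces produces next to no labeling by itself, so the draft risks empty sorting gates at both ages. An equal mixture works for mice, but that ratio is not established for infants.

Pilot material from both feeding stages will receive 0, 25, 50, 75 or 100% broth, with 20 µM EdU for three anaerobic hours at 37°C. The endpoint will be the positive share of DNA-stained cells minus that share in a clicked EdU-free control. We will select the smallest broth proportion that performs about as well as undiluted broth at both stages, and hold it constant thereafter.

Taxon enrichment will be calculated relative to each specimen's unsorted, incubated community, with starting material and sheath fluid also sequenced. Differences will be reported as changes in capacity to replicate in the selected medium, without inferring intestinal growth rates. Unlabeled taxa will not be called dormant, since growing cells can fail to incorporate EdU.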